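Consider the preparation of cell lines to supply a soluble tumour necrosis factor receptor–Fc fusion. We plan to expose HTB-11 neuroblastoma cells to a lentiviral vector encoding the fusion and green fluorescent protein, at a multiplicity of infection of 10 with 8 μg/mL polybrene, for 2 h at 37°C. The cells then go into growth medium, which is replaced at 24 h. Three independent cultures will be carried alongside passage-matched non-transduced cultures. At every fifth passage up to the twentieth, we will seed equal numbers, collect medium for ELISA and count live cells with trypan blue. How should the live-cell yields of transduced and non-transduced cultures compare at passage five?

The obvious expectation is that the two sets of cultures will give about the same live-cell yield. They come from the same line, have been passaged equally often and are seeded in equal numbers.

That could fail if transduction or continued expression harmed the cells. Polybrene and vector exposure can cause some early stress, but 8 μg/mL for two hours at a multiplicity of 10 is an ordinary treatment. Passage five is probably several weeks later, by which time any cells lost initially will have been replaced. Reseeding equal numbers also removes any early difference in population size.

A deficit would therefore require a lasting effect on growth or survival across much of the culture. The vector does not replicate, and its integrations differ from cell to cell, so an occasional damaging insertion affects only a tiny share of the population. Green fluorescent protein is generally well tolerated, and secreting an Fc fusion is a modest burden at usual expression levels. The fusion binds tumour necrosis factor, which these cells are not expected to need for routine growth. None of this gives us reason to predict a substantial lasting cost.

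The obvious expectation holds. At passage five, transduced and non-transduced cultures should give similar live-cell yields, with similarly high trypan blue viability, probably above 90% in healthy cultures. Any difference should be on the scale of ordinary seeding and counting variation.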